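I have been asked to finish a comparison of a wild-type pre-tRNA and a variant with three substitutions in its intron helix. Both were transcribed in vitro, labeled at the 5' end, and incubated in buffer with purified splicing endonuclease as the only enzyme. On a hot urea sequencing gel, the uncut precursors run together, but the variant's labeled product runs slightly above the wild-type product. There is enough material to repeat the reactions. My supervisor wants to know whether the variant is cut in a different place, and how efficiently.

The main job is to size the labeled products against a single-nucleotide ladder, because their lengths will locate the cuts.

Can I trust mobility here? I would not if these were intron circles. Those can retain structure in urea, so a few substitutions can slow them with the junction unchanged, and I would need junction sequences before suggesting a moved cut. But these tubes contained no ligase, and the label marks the 5' exon. I am looking at a short linear fragment, and the substitutions lie outside that exon. Reading its position as length is appropriate, so I will map it in the ordinary way.

First, I will repeat the reactions as a time course, with a no-enzyme control for each precursor to reveal any background breakage.

Second, I will make partial alkaline hydrolysis and RNase T1 ladders from each labeled precursor. The hydrolysis ladder gives a rung at every nucleotide, and the T1 digest marks the guanosines so that I can number the rungs. Their phosphate-bearing 3' ends also make them suitable standards for the endonuclease product.

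Third, I will heat the samples in formamide and run each beside its own ladders. Counting rungs will give the position of the 5' cut. If the variant's fragment is longer, I will report that this cut has moved downstream by that many nucleotides. This fragment says nothing about the 3' cut, which I can map with a 3'-labeled substrate.

Fourth, I will calculate the fraction cleaved at the 5' site in each lane as exon signal divided by total labeled signal. I will compare early time points across independent reactions, since a slow substrate can catch up by the end. Position and efficiency will go into my summary as separate results, because either can change without the other.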